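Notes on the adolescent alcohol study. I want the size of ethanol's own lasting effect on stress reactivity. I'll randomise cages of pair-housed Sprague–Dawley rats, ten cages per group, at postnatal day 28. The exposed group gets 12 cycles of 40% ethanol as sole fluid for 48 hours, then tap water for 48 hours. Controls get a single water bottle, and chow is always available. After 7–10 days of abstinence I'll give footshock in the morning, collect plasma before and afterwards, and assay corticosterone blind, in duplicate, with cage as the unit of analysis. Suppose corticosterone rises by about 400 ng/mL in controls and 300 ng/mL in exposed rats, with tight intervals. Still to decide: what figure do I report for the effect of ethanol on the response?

The difference is 100 ng/mL, a 25% smaller rise. Attributing it to ethanol requires that the groups differ in nothing else that lastingly alters stress reactivity.

That fails here. Rats find 40% ethanol strongly aversive, and they could not meet their water needs from it anyway. A young rat drinks roughly 100 mL/kg daily or more, which at this strength would deliver over 30 g/kg of ethanol, far beyond what it could tolerate. Fluid intake must fall sharply, and thirsty rats also eat less. The exposed group therefore undergoes twelve two-day bouts of dehydration and underfeeding during development, probably with slowed growth, while controls undergo none.

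Repeated deprivation can itself alter later corticosterone responses, and 7–10 days of recovery cannot be assumed to erase that. It could explain some or all of the blunting, or mask a larger ethanol effect. Randomisation, blinding and tight intervals cannot separate the two.

I need a control group with water and chow matched to the exposed cages' intake, with weights and hydration monitored. Better for both welfare and interpretation, I could give defined ethanol doses against vehicle, with water always available.

From this design, I can report −100 ng/mL (−25%), with its interval, as the effect of the whole forced-drinking regimen. I have no figure for ethanol's own effect.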